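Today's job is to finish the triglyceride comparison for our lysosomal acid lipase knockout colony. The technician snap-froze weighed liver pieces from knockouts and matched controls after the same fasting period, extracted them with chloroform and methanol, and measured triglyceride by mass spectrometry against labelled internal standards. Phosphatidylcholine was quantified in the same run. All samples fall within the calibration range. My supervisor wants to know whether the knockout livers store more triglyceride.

These signals come from lipid already in the liver when it was frozen. I would need to think about emulsifiers if I were measuring hydrolysis, because substrate coated only with phosphatidylcholine activates lysosomal acid lipase poorly and can conceal its absence. Here the tissue went straight into solvent, and phosphatidylcholine is just another analyte. No liver enzyme had to act in a tube.

So I'll convert peak ratios to amounts, divide by tissue weight, and compare genotypes as usual, with one value per mouse and an interval for the difference.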